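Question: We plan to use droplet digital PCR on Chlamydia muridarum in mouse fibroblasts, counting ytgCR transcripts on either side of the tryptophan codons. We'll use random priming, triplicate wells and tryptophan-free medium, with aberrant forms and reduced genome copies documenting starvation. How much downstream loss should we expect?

Best answer: Possibly none. You're setting the input by its most conspicuous effect, and other effects may need a much harder push. In auditory brain slices, current that sets off network bursts often leaves most directly connected cells silent, probably because a few excitable cells start the bursts.

Stalled growth is your burst, so you could call a responsive gene unresponsive. In C. trachomatis L2, tryptophan-free medium can produce persistence and strong trpRBA induction without the ytgCR polarity, or downstream loss, seen with indolmycin. Starvation markers cannot vouch for a negative.

Your species needs its own check. Try 120 µM indolmycin in tryptophan-free medium, piloting the duration, against vehicle and replete wells. Look for a drop in ytgD:ytgA as your positive control for polarity, and treat a flat ytgCR ratio as inconclusive without it.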